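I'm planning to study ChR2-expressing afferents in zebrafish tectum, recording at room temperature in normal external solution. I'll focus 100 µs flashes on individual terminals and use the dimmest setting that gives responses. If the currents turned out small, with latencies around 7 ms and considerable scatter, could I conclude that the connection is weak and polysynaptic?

You would be reading a pathway's properties from its response to a barely adequate push. A directly stimulated element can respond slowly and incompletely near threshold, imitating a longer, weaker pathway.

Direct mossy fiber synapses in the cerebellum can do just that under dim flashes, giving late events of roughly 40% of unitary amplitude, probably because gradual depolarization lets in less calcium. You might therefore infer an interneuron that isn't there. For fish this remains a suspicion, and even existing reports conflict.

Terminal photostimulation isn't guaranteed to be all-or-none, so check before concluding either thing. Raise the energy in stages at each terminal, taking 80–100 trials per stage. If dim light is the explanation, latency and jitter should fall as successes grow. Judge strength and timing only once amplitude and failures plateau. Keep the spot small to isolate the fiber, and verify that moving it one diameter loses the response.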